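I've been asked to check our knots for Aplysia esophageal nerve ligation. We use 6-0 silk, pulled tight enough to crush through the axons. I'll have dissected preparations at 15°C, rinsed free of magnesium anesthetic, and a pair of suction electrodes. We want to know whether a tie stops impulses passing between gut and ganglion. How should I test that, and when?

Anesthetic might be blamed for a silent nerve, but it will have been washed out.

My instinct is to test straight away, and prompt scoring can mistake a delayed effect for none. That happens when ligation is used to locate peptide cell bodies: in living animals the disconnected segment takes three days to lose its staining, probably through degeneration, so next-day tissue looks untouched.

Such an error needs a slow step between treatment and readout, and I have none. Impulses need intact axons, and crushing interrupts them at once, regardless of what later happens to the peptide.

I'll stimulate at one end and record at the other, establish a clear response, tie between the electrodes, and repeat the stimulus within minutes. A good knot should abolish the conducted response.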